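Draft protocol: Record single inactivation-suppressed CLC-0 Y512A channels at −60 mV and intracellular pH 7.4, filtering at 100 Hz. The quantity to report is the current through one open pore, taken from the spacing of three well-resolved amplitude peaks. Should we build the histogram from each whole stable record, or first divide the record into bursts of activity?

Comments: A function described as suppressed may persist and be mistaken for the one under study. Y512A does retain slow closures, which lower estimates of fast-gate open probability by adding shut time. To cause that error, however, they must enter a calculation that depends on how long the channel spends at each level.

You want only the distance between levels. Slow closures make the zero-current peak taller without moving any peak, so selecting bursts gains nothing. Use the whole record.

1. Build an all-points amplitude histogram for each patch.
2. Fit its three peaks with Gaussians.
3. Report the mean spacing between adjacent centres as the single-pore current.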